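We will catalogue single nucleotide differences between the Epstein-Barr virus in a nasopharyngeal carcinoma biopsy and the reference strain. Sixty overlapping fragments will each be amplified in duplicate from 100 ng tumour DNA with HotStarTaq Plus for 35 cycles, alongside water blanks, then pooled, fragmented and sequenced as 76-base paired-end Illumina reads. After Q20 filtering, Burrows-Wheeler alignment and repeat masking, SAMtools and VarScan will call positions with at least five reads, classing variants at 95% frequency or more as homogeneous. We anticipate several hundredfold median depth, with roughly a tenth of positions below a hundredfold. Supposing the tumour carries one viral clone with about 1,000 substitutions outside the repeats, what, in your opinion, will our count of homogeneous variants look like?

Let's start with what this pipeline relies on: plenty of template, a close reference, and true alleles far more frequent than errors. Our 100 ng is roughly 15,000 cell equivalents, and carcinoma cells usually carry multiple viral episomes. Even with substantial stroma, we start with thousands of templates, so an early Taq error cannot approach 95%. One clone behaves like a haploid genome, and 1,000 substitutions means roughly one difference every 150 bases, which 76-base reads generally tolerate.

Could the tenth of positions below a hundredfold inflate our count? That is roughly 15,000 sites, but at five reads a homogeneous call needs all five to show the same wrong base. Even at the Q20 limit of 1% error, independent mistakes would do that at fewer than one site in a billion. Systematic misalignment is more credible, but we mask its main source, the repeats. We would need about a hundred false calls to change the picture, and a handful near indels or repeat edges is more likely. Thin coverage actually works the other way, because below twenty reads one discordant read drops a true variant under 95%.

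We should also consider variants we cannot see. Primers overwrite the template, so untrimmed primer sequence can dilute a real variant with reference bases. Our 120 primers cover roughly 2% of the genome, putting perhaps twenty substitutions at risk. Dense clusters of differences in latency genes, or a poorly amplified GC-rich fragment, could cost a few dozen more.

We should therefore get a count close to the true 1,000 and probably slightly below it, roughly 900 to 1,000, with nearly all calls genuine. The plan stands, provided we trim primers and report positions with fewer than five reads as uncalled.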